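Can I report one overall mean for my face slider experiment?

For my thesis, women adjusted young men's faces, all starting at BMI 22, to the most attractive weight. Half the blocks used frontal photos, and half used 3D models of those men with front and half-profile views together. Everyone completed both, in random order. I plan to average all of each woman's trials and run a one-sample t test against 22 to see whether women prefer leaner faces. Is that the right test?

Run it separately for photos and models first. Expect the models to be set around one and a half BMI units heavier. Photos tend to be slimmed from 22, while two-view 3D faces tend to stay about there. Your overall test could therefore announce a general preference for leanness that comes wholly from the photos.

Your design lets you check this directly. Calculate two means per woman, one for each format, and test each set against 22. Then calculate 3D minus photo for each woman and report the average difference with its confidence interval. Trust that estimate over my rough figure, which has only been established for a few young white male faces.

If the models average near 22, look at the trial distribution. A tight cluster could reflect a preference or an untouched slider, and random settings also average to the middle. Confirm that the transform is visible, or rerun with a shifted range.

When comparing with earlier work, match on format. That matters much more than matching the raters or the men used to build the transform.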